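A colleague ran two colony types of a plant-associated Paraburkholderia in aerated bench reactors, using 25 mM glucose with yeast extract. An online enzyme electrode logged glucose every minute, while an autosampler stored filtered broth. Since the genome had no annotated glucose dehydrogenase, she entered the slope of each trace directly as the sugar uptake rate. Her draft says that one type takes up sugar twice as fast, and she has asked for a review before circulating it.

The traces establish how fast glucose disappears. An electrode responds identically whether glucose is consumed or oxidized to gluconate that stays in the vessel, and frequent readings cannot separate those fates. Nor can the annotation. Related Burkholderia with no assigned enzyme can temporarily leave anywhere from about a third to nearly all of their glucose as gluconate, depending on colony type. The evidence for that range is narrow, but such variation could explain her entire twofold difference.

She should analyze the starting medium and stored filtrates by proton NMR with an internal standard, covering each reactor's glucose depletion closely. At each time, she should add glucose, gluconate and any 2-ketogluconate to obtain S in mM. Net carbon consumption over an interval is 6 × [S(t1) − S(t2)] mmol/L. Dividing by the elapsed time and mean biomass concentration gives the specific rate, which she can compare across replicate runs.

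Without those measurements, six times the glucose loss is only an upper bound on sugar carbon consumed, and the ranking should come out of the draft.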